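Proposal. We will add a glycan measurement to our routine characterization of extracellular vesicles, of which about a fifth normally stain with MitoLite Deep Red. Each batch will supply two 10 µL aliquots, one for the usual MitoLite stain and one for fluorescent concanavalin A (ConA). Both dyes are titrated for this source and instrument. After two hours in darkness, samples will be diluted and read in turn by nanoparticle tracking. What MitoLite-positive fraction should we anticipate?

Review. Detector saturation is the usual concern with a new stain, but the titrations cover it.

I paused instead over the introduction of a second label into a working assay. A newcomer can weaken an established signal despite having a different target. ConA can do this severely to MitoLite, leaving almost no positives when the two are incubated together, which is why dual staining calls for MitoLite first. The explanation may be blocked access or quenching, but any such effect requires ConA to be present in the MitoLite sample.

In this design each dye has its own aliquot, so the vesicles counted for MitoLite never encounter ConA. The authors should anticipate about a fifth positive, within their normal batch variation. They seek no double-positive count, and separate tubes supply both measurements they need. I recommend proceeding as written.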